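## Serum CTX can be high when osteoclasts barely resorb

In mice with dense bones and osteoclasts present, the collagen breakdown marker CTX can reach about 2.5 times its normal serum level even though their osteoclasts barely resorb mineral in culture. Reading high CTX as proof of working osteoclasts can therefore make you miss a severe defect and wrongly blame increased bone formation.

One untested explanation is that an enlarged bone surface carries so many weak osteoclasts that their combined output exceeds normal. Alternatively, low calcium, high parathyroid hormone (PTH) and rickets may increase collagen breakdown.

Do not rely on dividing CTX by the osteoclast marker TRAcP 5b, a form of the enzyme TRAP. Practical experience in culture is that silencing the trafficking gene Snx10 reduces both resorption and TRAP secretion, so the ratio might also mislead.

## Measure resorption directly

Judge osteoclast function with a culture resorption assay, which is useful under either explanation. Mineral coatings can reveal a defect that serum CTX misses, although the two methods have not been compared for diagnostic accuracy. Coatings can miss faulty collagen digestion, so use bone slices to cover that too. When bone fills the marrow cavity, take spleen precursors from both mutants and controls.

## Check CTX against cultured osteoclasts

Before trusting serum CTX in a dense-boned line with osteoclasts, measure it in about six mutants and six wild-type littermates. Differentiate equal numbers of their precursors on bone slices and compare pit volume per osteoclast. Repeat if wild-type cells barely resorb.

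If mutant osteoclasts form but resorb poorly despite normal or high CTX, stop judging their function by serum. If they resorb normally, use CTX only alongside histology, because resorption could still fail in the animal. This check detects the mismatch without identifying its cause.

## Where CTX misleads and where it works

The mismatch is established in mice with global Snx10 deficiency, which also have rickets. Practical experience extends it to Ae2, Clc-7 and cathepsin K mutants. Do not assume that dense-boned lines without rickets are exempt.

CTX remains informative when it rises after ovariectomy with normal calcium and PTH, falls days after antiresorptive treatment in normal mice, or is low in mice lacking osteoclasts.

Culture shows what cells can do rather than total resorption in the animal. When bones are dense and osteoclasts form but resorb poorly, call the osteoclasts defective, however high the serum CTX.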